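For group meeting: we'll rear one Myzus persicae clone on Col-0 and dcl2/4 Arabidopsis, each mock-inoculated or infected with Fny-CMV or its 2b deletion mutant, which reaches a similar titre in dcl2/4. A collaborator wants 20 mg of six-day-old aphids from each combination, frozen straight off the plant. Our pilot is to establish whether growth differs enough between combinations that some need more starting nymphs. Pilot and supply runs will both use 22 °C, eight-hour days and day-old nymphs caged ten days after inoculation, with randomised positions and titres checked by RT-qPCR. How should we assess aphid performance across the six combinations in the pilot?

What we ultimately need is the number of nymphs that yields 20 mg on harvest day. Fecundity and colony growth are familiar performance measures, but they mostly describe events after six days of age. Relative growth rate is closer, although it requires weighing tiny newborns and ignores losses. With one clone randomly allocated at the same age, starting masses should be comparable, so harvested mass per nymph placed answers our question directly.

Could the plants mislead us? The dcl2/4 line has altered small-RNA biology beyond antiviral defence, and deleting 2b also affects the overlapping 2a gene. The deletion virus will probably accumulate less in Col-0, too. These points would complicate attributing an effect to 2b, but we only need each combination's yield. The supply run uses the same materials, timing and conditions, with titres checked, so those peculiarities should carry over.

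We also wondered whether weight would represent what our collaborator receives. Aphids taken straight from a plant contain water, gut contents, symbionts and developing embryos, in proportions that may vary with the host. All of that goes into the frozen tube, so fresh weight is appropriate, and starving or drying them would make our estimate worse. At 22 °C, six-day-old aphids should be late nymphs or just becoming adults, and any early offspring would be obviously smaller. Short days can induce sexual forms in some clones, but that acts across generations and is favoured by cooler conditions, so it should hardly affect five days of growth.

We'll cage a counted group of day-old nymphs on each of several replicate plants per combination, at the density intended for supply, then count and weigh each plant's survivors together at six days old. Dividing that fresh mass by the starting count captures both growth and losses. We'll divide 20 mg by this yield and round up according to the variation between plants. We have little doubt that this simple assay will size the supply run adequately.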